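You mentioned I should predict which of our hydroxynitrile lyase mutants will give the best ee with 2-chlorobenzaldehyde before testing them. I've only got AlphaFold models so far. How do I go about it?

I'd use the models to shortlist mutants, then measure ee, because AlphaFold and docking can't resolve the small energy differences involved. With fewer than about 30 already made, testing them all is probably quicker.

1. Superimpose your parent model on the closest ligand-bound crystal structure. Check the active-site side chains and copy in conserved waters and any FAD or metal.
2. Build every mutant on that one model, repack nearby residues, and set protonation for your reaction pH.
3. Dock both enantiomers of 2-chloromandelonitrile with Vina or Rosetta, which is easier than placing aldehyde and cyanide separately. Keep poses with the hydroxyl at the catalytic base or its relay residue and the nitrile in the cyanide site, trying both chlorine orientations.
4. Favour mutants that fit the desired enantiomer without strain and obstruct the other. Trust clear clashes more than small score differences.
5. Test the best ten, the parent and two predicted losers by chiral GC or HPLC. If the ranking fails, screen small libraries at residues around the chlorine.

If you later refine the ranking by counting reactive poses in MD, check it against measured ee first. With an aryl ring on the reacting carbon, counts may miss clashes and conjugation at the transition state, and comparing both transition states by DFT may do better.

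Run the assay at pH 4 to 5 and about 10 °C if the enzyme tolerates it, in a fume hood with HCN precautions. Include an enzyme-free blank, because racemic background addition can make a slow but selective mutant look poor.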